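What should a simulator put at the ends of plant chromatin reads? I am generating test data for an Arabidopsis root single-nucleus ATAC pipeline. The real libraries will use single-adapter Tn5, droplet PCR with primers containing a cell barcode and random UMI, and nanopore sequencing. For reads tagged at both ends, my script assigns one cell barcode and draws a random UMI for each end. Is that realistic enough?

No. Give about 80% of those reads one shared UMI, reverse-complemented at the far end, and then add sequencing errors to each copy separately. Independent draws almost never match, whereas real strands apparently fold back through their complementary adapters and copy their own tag. Your pipeline should accept these normal products and use the two copies for mutual error correction. The behavior depends on adapter design, so it should extend to plants, but the percentage comes from mammalian cells on one platform. Leave it adjustable and measure it in your first root library.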